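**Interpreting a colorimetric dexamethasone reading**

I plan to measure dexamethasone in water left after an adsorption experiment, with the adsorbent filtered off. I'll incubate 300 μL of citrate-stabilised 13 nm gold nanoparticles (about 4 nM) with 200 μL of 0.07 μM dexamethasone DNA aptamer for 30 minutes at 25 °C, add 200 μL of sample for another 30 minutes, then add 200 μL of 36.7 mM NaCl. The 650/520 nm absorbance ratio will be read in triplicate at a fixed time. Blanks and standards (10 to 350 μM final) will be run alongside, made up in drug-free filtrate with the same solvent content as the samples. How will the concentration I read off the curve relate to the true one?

Citrate-coated gold particles stay apart through charge repulsion, which salt screens. Adsorbed aptamer protects them, and dexamethasone binding weakens that protection, so more drug gives more aggregation and a higher 650/520 ratio. The curve converts this ratio to concentration empirically.

With micromolar drug and only about 16 nM aptamer, could dexamethasone also destabilise the particles directly? It might, but to bias your result it would have to act differently in samples and standards. Both contain the same drug in the same filtrate and solvent, read at the same time, so any direct effect is already built into the curve. It would matter for a claim about aptamer specificity, which this measurement doesn't require.

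The concentration you read should therefore match the true one within assay precision, provided it lies on the rising part of the curve. Because your standards are expressed as final concentrations, multiply by 4.5 (900 μL total from 200 μL of sample) to get the concentration in the sample you added.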